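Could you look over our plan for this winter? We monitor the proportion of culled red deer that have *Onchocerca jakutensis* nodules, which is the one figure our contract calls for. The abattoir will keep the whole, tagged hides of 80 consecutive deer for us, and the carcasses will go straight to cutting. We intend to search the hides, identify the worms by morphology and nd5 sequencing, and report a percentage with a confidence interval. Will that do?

Yes, that will do. Hides give a misleading picture when the question involves *O. flexuosa* or the balance between species, since that worm's nodules tend to remain in the back fascia of the carcass. Your sole target is *O. jakutensis* nodules, which come off attached to the hide, so you are collecting the right material and the carcasses can go to cutting as arranged.

1. Keep to consecutive animals, so that visible lumps play no part in selection.
2. Spread each hide flesh side up in good light and search all of it, taking particular care over the lower back and thighs.
3. Record the tag and body region for each nodule, and keep a record of hides with none.
4. Identify the worms as you propose, counting a deer as positive when at least one nodule is confirmed as *O. jakutensis*.
5. Divide the positives by the number of hides examined and attach a 95% binomial interval, such as the Wilson interval.

Report the result as the prevalence of *O. jakutensis* nodules among the culled deer.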